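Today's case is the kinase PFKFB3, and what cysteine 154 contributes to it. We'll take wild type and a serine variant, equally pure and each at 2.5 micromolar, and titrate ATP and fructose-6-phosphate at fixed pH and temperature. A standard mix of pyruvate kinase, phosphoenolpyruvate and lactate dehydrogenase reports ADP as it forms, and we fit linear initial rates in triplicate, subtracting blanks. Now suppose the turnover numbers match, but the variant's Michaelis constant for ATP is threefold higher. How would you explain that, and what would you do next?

The detail that stands out is 2.5 micromolar enzyme, which is a lot for steady-state kinetics. Our fit assumes that free ATP equals added ATP, so could binding to the enzyme distort the comparison? At half saturation, the enzyme holds roughly 1.25 micromolar ATP, a small correction to a Michaelis constant in the tens of micromolar or above. That offset applies to both proteins, so it would slightly shrink their ratio and could not create a threefold difference. PFKFB3 is also a slow kinase, which explains why we need so much and why a standard coupling mix can keep pace, regenerating ATP as it goes.

We can therefore take the shift as real. With ATP saturating, the variant turns over as fast as wild type, so the thiol of cysteine 154 is not essential for catalysis. But the variant needs three times as much ATP to reach half that rate, and its catalytic efficiency for ATP, kcat/Km, is one third of the wild-type value.

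Our simplest explanation is that cysteine 154 helps shape the nucleotide pocket, and that the smaller, more polar serine packs less well or alters local hydrogen bonding. The energetic cost is modest: RT ln 3 is roughly 2.7 kilojoules per mole at room temperature, about the worth of one weak contact. A Michaelis constant includes catalytic steps as well as binding, however, so weaker affinity is still our hypothesis.

Next, we would measure nucleotide binding to both proteins directly, for example by calorimetry with a nonhydrolysable ATP analogue at matched magnesium concentration. A roughly threefold higher dissociation constant in the variant would support a role in holding ATP. If the affinities match, we would turn to stopped-flow measurements to see whether the substitution changes how quickly ATP is captured or how the site rearranges afterwards.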